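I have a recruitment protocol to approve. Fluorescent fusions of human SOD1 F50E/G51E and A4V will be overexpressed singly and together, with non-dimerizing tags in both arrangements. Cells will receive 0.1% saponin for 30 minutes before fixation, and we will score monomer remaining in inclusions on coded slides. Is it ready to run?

Tag artefacts are the obvious worry, but the reciprocal arrangements should expose them. I am more interested in our treating an engineered protein's resistance to extraction as evidence of capture, which fails whenever it stays behind unaided. Untagged F50E/G51E does so in detergent pellets: although almost native when purified, it rivals A4V after 48 hours in HEK293FT cells, however soluble its fusions look.

To mislead us, though, it would have to persist alone in our own assay. We are imaging human fusions after saponin, and those wash out when expressed by themselves. The background is therefore low, and we are making no claim about pelleting. I will approve the protocol as written and score retention in both tag arrangements.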